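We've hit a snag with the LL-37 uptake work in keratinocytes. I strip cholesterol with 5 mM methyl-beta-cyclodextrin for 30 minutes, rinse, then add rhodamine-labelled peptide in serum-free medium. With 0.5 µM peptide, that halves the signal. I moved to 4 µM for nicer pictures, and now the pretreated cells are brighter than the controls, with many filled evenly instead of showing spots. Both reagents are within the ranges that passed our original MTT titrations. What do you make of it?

The even fill suggests that 4 µM LL-37 is permeabilising the depleted cells. Cholesterol protects membranes against this peptide, so stripping it can reduce endocytosis at a low dose yet allow direct entry at a higher one. Separate MTT titrations wouldn't reveal that combined effect.

For the next run:

1. Compare 0, 0.5, 1, 2 and 4 µM peptide, with and without cyclodextrin, with SYTOX Green present throughout. Image live, since fixation can redistribute cationic peptides. Green nuclei in the evenly filled cells would confirm leakage.
2. Use the highest dose at which depleted cells still exclude the dye, which may well be 0.5 µM. Check that your original halving holds among dye-negative cells.
3. If cyclodextrin alone causes leakage, or you need more peptide, try 1 to 2.5 mM and confirm depletion with filipin.
4. Restore cholesterol in one set with cholesterol-loaded cyclodextrin for 30 to 60 minutes before adding peptide. Rescue would show that the effect depends on cholesterol.

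For nicer pictures, I'd stay at 0.5 µM and use longer exposures, frame averaging or a higher-aperture objective, keeping settings identical between groups. Include transferrin if you want to assign an uptake route, because cyclodextrin can also inhibit clathrin-mediated entry.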